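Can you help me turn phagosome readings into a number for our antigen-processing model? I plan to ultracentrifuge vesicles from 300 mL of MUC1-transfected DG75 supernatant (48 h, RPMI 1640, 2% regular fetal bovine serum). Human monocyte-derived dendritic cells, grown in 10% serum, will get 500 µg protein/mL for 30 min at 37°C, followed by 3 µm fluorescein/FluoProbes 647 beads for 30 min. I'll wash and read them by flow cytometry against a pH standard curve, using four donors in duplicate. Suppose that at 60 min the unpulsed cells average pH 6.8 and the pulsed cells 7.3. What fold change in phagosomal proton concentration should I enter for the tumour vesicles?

Proton concentration is ten raised to the negative pH, so pH 6.8 corresponds to about 158 nM and pH 7.3 to about 50 nM. The question is whether that difference can reasonably be assigned to the vesicles.

The conditioned medium contains 6 mL of bovine serum, whose vesicles will partly pellet with those from DG75. They could be an appreciable share of the protein, making 500 µg/mL an overstatement of the tumour vesicle dose. To explain the result, though, they would have to cause much of the half-unit rise themselves. Both groups of dendritic cells have already been grown with bovine vesicles in 10% serum, and the unpulsed value includes that exposure. The pulse is more concentrated, so a contribution is not excluded, but there is no particular reason to expect it to dominate. A pellet from unconditioned medium would measure it.

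Beads stuck outside cells would report the buffer's pH and could also mimic alkalinisation. With a buffer near 7.4, however, roughly three quarters or more of the pulsed cells' beads would have to be external, with few external in the controls. That is unlikely for actively phagocytic cells, although gating on internalised beads is worthwhile. Fluorescein's response also flattens towards alkaline pH, but it remains usable at 7.3, and the reference dye and standard curve account for bead number and curvature.

Enter about 0.32 for pulsed relative to unpulsed cells, meaning a 3.2-fold fall, or 68% less free proton concentration. Label it as the effect of this vesicle preparation at 500 µg total protein/mL and 60 minutes. An error of 0.1 unit in the pH difference would give a range of about 0.25 to 0.40, which is a useful span for testing the model's sensitivity.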